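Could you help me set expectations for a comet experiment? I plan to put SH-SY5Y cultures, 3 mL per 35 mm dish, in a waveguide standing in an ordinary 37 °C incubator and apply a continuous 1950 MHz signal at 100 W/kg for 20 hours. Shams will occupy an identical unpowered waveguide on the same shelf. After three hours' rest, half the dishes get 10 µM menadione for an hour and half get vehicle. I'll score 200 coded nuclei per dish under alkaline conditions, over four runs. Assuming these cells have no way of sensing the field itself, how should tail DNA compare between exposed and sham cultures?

Your comets will report strand breaks and alkali-labile sites from any source, including dying cells. Even cells that cannot sense the field will feel the heat it deposits, so that needs estimating.

At 100 W/kg, each 3 mL dish absorbs 0.3 W, enough to warm it initially by about 1.4 °C per minute. A dish in still air loses very roughly 0.03 to 0.06 W per degree, giving a steady rise of around 5 to 10 °C. Good metal contact or airflow would reduce this, but you describe no cooling. The incubator regulates its own air, and the unpowered sham has no matching heat load. You would want the difference below a few tenths of a degree, yet your cells could spend 20 hours at 42 °C or above.

That would impair repair and kill many cells, and three hours' rest would not undo it. Some damage could be hidden, because dead cells detach and heavily fragmented nuclei escape scoring. If the rise were only a couple of degrees, heat adaptation might even lessen menadione damage and resemble a protective field effect.

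I would expect higher tail DNA in exposed cultures, with vehicle and probably with menadione too, along with cell loss and possibly too few survivors to score. That would be a thermal effect. First measure the medium with a fibre-optic probe during exposure, then cool actively or lower the absorption rate until it matches the shams, and check viability including floating cells. With temperatures matched, your assumption predicts no difference.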